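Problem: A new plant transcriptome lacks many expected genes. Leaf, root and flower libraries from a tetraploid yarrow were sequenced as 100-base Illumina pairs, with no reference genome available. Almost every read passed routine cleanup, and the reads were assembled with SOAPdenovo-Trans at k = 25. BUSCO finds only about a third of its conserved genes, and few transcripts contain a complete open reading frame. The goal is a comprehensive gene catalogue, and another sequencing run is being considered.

Blaming sequencing depth now could mean paying for genes that are already in your reads. At k = 25, light trimming can roughly halve BUSCO recovery with SOAPdenovo-Trans, although it usually helps Trinity and Trans-ABySS slightly. Residual errors or adapters probably disrupt its graph, but the cause is unproven.

1. Decide on the assembler first. Trinity and Trans-ABySS are the safer defaults.

2. Run Rcorrector on the raw reads. Correction helps but does not replace trimming. Save the originals for variant analysis, because it may erase real differences between a tetraploid's gene copies.

3. If you keep SOAPdenovo-Trans, make the essential repair: run Trimmomatic with adapter clipping, then SLIDINGWINDOW:4:15 and MINLEN:30. Hold these settings even if a quarter of the reads vanish. For the other two assemblers, trim lightly for completeness, or strictly for a cleaner assembly with slightly fewer genes.

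4. Test SOAPdenovo-Trans on the strictly filtered reads at k = 21 and with multiple k-mers, alongside Trinity. Either setting can match or exceed Trinity's completeness, though multiple k-mers may reduce contiguity and accuracy.

5. Use all three libraries. Assemble them pooled, and also separately followed by merging and clustering. Compare complete and duplicated BUSCO genes, since pooling can lose genes and merging can add redundancy.

6. Confirm the repair by assembling identical libraries under both trimming regimes with your chosen assembler. Compare BUSCO recovery, complete open reading frames and the fraction of reads mapping back. If all three remain low, especially with raised GC content, look for adapters and trim harder before ordering more sequencing.

The evidence covers a narrow range of plants and settings with SOAPdenovo-Trans 1.03, so Q15 is a starting point whose value your own comparison should confirm. For later expression counting, use lightly trimmed reads, which yield more mapped reads.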